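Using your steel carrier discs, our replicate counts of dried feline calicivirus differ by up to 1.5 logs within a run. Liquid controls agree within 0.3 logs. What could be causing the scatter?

Uneven drying is the most likely cause, followed by variable recovery from the steel. Your liquid controls largely clear the dilutions and cell assay.

1. Discs in different parts of a cabinet dry at different rates, and feline calicivirus loses titer as it dries. Center 10 µL on each without spreading, since a wider spot has less virus per wetted area and tends to lose infectivity sooner. Use the same soil load, and dry them together away from the grilles for a fixed time.

2. Dried spots may lift incompletely. Soak each disc in 1 mL of medium for five minutes, vortex for a timed minute, and check that no residue remains.

3. Oil, detergent or corrosion can vary between discs. Clean them together, rinse thoroughly in deionized water, sterilize, and discard any that are pitted or wet unusually. Keep the same face upward.

To tell these apart, inoculate ten discs, noting their positions and spot diameters, and elute five while wet and five after drying. Scatter in the wet set points to the disc surface or pipetting. If only the dried set scatters, elute those discs again. Substantial extra virus from the low discs indicates poor recovery, while counts that follow position or drying time indicate drying. Low counts from the widest spots suggest that spreading contributes.

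Aim for a spread within about 0.5 logs. If you can't reach that, compare unused discs from another lot, and send us the lot numbers and counts if they differ.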